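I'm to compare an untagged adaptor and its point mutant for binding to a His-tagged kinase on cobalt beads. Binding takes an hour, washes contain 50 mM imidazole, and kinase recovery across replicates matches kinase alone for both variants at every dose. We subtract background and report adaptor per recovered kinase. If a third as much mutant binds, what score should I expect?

My denominator goes through the experiment alongside the thing I'm measuring, and if both fall together, their quotient conceals the fall. Overdiluting a synaptic antibody does this: fewer synapses are detected, but other spots vanish too, so the synaptic fraction hardly moves.

For that to happen here, kinase recovery would have to depend on the adaptor. Some tagged baits do survive imidazole washes better with a partner bound, which enlarges the wild-type denominator and flatters the mutant. But ours comes back in the same amount with either variant as with none, so dividing should only remove handling noise.

I'll divide by recovered kinase as usual, and expect the mutant to score about a third of wild type.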